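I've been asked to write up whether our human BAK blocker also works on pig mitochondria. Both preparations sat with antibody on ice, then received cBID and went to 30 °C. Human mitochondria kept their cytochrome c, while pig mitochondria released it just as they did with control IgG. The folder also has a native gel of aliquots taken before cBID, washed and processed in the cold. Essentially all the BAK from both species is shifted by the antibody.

Could the ice have misled us? It does when an ortholog binds so slowly in the cold that it is still free when the activator goes in. In that case I would repeat with a 30 °C pre-incubation. But the gel shows that pig BAK was already fully bound before cBID, so warming first has no missing binding to supply. I'll quantify release against control IgG as usual and write that, after pre-incubation on ice, the antibody binds pig BAK but does not inhibit cBID-induced release.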